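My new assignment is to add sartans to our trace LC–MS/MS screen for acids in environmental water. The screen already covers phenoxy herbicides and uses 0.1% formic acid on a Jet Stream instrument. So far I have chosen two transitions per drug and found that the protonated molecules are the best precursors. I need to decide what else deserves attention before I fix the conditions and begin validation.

Most sartans can give around ten times more [M+H]+ signal on this source when 1 mM ammonium fluoride replaces 0.1% formic acid. Finding the best precursor therefore has not told me the best eluent. Our herbicides would be a poor guide too, as their negative ions usually differ by less than half between these additives.

I will make fluoride my starting condition and verify it compound by compound, in both polarities. The evidence behind that factor of ten is narrow, so our instrument gets the final say.

A 10 ng/mL mixture at 2 µL should do, provided the enlarged peaks remain linear. I will inject it repeatedly in each eluent, flush thoroughly between them, and open the windows to catch shifted peaks. Dividing mean area in fluoride by mean area in acid gives me the gain. If the sartans rise as expected, the whole screen moves over.

Validation then needs the concentration giving a signal-to-noise ratio of 10 on each weaker transition, plus a separate matrix check in real extracts.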